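Whatever lacks the particular feature that an assay recognises will be reported as absent. The marker S100B, for example, is convenient for counting astrocytes in mouse brain because it fills their cell bodies. Many astrocytes in the lateral corpus callosum do not carry it, and counts there come out low.

Autometallography, a stain for metals, is extremely sensitive, yet unstained brain sections often contain silver or mercury when examined by mass spectrometry. The stain probably develops only certain inorganic deposits. In both cases, strong positives conceal incomplete coverage.

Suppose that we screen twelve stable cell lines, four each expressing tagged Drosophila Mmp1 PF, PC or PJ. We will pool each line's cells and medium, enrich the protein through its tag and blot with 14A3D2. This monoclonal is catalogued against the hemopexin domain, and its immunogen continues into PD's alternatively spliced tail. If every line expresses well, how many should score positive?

This screen also applies a single criterion to unlike members of a family, and will undercount any that lack the recognised part. The epitope is the counterpart of S100B or the stainable deposit, and a line making Mmp1 without it is the uncounted astrocyte or unstained section. The catalogue suggests twelve positives, but expect eight, with four productive lines wrongly rejected. Longer exposure will not supply a missing epitope.

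That number comes from knowledge of this antibody. PF is identical to PD and PG, so it contains the whole immunogen. PC shares about 30 residues of the tail and is also recognised. PJ lacks them and is missed, so the epitope probably lies there, although proof needs deletion or peptide competition.

Before screening, align every protein with the entire immunogen and mark which segments each retains. Then probe with 14A3D2 and an anti-tag antibody from another species in separate channels, and keep the PJ lines that show the tag band.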